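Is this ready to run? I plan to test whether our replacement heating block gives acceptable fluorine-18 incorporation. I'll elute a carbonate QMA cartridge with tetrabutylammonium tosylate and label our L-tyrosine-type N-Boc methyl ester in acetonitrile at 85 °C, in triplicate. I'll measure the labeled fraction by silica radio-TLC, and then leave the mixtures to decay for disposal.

Your conditions can change a second site while labeling the first, giving a product that masquerades as the intended one. Maleimide dyes do something comparable when, denied their cysteine, they attach to a protein's amines.

Your ester will probably emerge nearly racemic. Tosylate barely prevents that, and bicarbonate conditioning would only make the eluate more basic, so for an imaging dose I'd want an N-trityl tert-butyl ester. But inversion misleads only when the result depends on handedness. Both enantiomers carry the fluorine, they run together on silica, and you won't use the product. Your incorporation figure is the same whatever their ratio, so run the three reactions as planned.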